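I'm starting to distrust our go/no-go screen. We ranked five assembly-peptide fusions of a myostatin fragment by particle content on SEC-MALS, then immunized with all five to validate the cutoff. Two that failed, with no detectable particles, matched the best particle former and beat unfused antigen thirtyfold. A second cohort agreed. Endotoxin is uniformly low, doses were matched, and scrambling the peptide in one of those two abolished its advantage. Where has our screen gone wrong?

The screen assumes that particles in buffer are necessary for immunogenicity, but an assembly-peptide fusion can look monomeric and still far outperform unfused antigen. Stop using that cutoff and keep both rejected constructs. Reject instead for poor purity, precipitation, inadequate yield or lost native epitopes.

As for the mechanism, my best bet is that those peptides, or their junctions, supply helper T cell epitopes. Myostatin is a highly conserved self antigen, so help is probably limiting. The other serious possibility is assembly that SEC-MALS misses, because it reverses on dilution or only happens on adjuvant or in tissue. Scrambling can destroy either, so that control doesn't separate them.

The quickest test is a splenocyte ELISpot with overlapping peptides covering the tag, junction and myostatin fragment, with and without CD4 depletion. Meanwhile, check SEC mass recovery, since large assemblies can stay on the column, and run batch DLS at dosing concentration in physiological buffer at 37 degrees, though it too can miss weak assembly. If you use alum, compare adsorption too.

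Then immunize with an assembly-disrupting point mutant that preserves any mapped epitope, alongside its parent, unfused antigen and a PADRE helper epitope fusion. If the mutant and PADRE match the parent, help is probably sufficient. In that case, check another MHC haplotype before choosing a lead, as the advantage may not transfer.

With only five candidates, rank on titers and myostatin neutralization, and keep SEC-MALS for characterization. Comparing lymph node retention of dye-labeled fusion and unfused antigen may reveal differences that sizing misses, but it isn't a proven predictor. Image for at least 72 hours, since a fusion may arrive later but stay longer.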